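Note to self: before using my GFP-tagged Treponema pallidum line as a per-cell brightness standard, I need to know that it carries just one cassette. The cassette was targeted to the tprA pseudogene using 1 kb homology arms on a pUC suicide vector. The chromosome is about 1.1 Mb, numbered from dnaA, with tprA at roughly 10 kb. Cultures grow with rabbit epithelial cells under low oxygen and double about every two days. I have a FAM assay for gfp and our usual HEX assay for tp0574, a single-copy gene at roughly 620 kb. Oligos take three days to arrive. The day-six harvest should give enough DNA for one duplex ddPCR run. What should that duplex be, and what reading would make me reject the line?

The convenient duplex is gfp against tp0574, since I already have both assays. But droplets count copies of a sequence in the extracted DNA, and that equals cassette number only if the two loci are otherwise equally abundant. My cassette is about 10 kb from dnaA, and so presumably beside the origin, while 620 kb is almost opposite on a 1.1 Mb circle.

Any chromosome partway through replication would therefore carry two cassettes and one tp0574. A correct line could read anywhere from one towards two. The two-day doubling time tempts me to dismiss this, but what matters is the fraction of the cycle spent replicating, and this organism's forks may be slow too. A reading of 1.5 would leave me stuck, with my DNA spent.

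A reference beside the cassette would be copied at nearly the same moment, removing that ambiguity. It must lie outside the homology arms so that vector cannot contribute to it. A site in dnaA meets both conditions, and the oligos would arrive three days before harvest.

What else could move the ratio? Rabbit DNA adds bulk but should not amplify with specific primers. Leftover suicide plasmid would count as gfp, but it cannot replicate here and should have been diluted away while establishing the line. Integrated extra vector copies are what I want to detect, although tandem cassettes on one fragment would share a droplet and count once. That would hide the very fault I am testing for, so they need cutting apart.

I will order a HEX dnaA assay today and run it against FAM gfp, first digesting with an enzyme that separates any tandem cassettes and spares both amplicons. I expect about 1.0 for a single cassette and about 2 for a duplication. I will accept 0.8 to 1.2 and reject the line outside that range, with high values suggesting extra copies and low values suggesting untagged cells. I am fairly confident this one run will decide cassette number per chromosome.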